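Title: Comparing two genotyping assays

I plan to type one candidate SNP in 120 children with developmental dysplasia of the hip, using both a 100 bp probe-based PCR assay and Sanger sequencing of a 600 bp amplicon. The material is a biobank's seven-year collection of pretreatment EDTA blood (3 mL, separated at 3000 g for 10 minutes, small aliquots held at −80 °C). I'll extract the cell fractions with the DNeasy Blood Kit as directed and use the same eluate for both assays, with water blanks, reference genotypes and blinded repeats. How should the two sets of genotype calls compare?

My first question is whether seven years of storage could affect the two assays differently. Sharing an eluate doesn't cancel DNA damage, because a 600 bp target is more easily interrupted than a 100 bp one. To matter, though, the DNA would have to be broken down to several hundred bases. EDTA restrains nucleases, −80 °C nearly halts chemical decay, and small aliquots avoid repeated thawing, so I expect fragments many kilobases long. The cell fraction contains the leukocytes, and the column washes should remove the haem released on thawing. Neither assay should lack clean template.

What else differs? The assays use different primers, so a neighbouring variant under a primer or probe could hide one allele and make a heterozygote look homozygous in just one method. Reference samples wouldn't reveal this unless they carried that variant. However, it would need to be fairly common to affect more than an occasional child, which is unlikely if the binding sites avoid known polymorphisms. Germline heterozygotes otherwise carry their alleles in equal amounts, which both methods detect comfortably.

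I therefore expect the calls to be identical or nearly so, with roughly zero to two disagreements among the 120 children and no meaningful decline in the older samples. I would count failed reactions separately from discordant calls, and resolve any disagreement by inspecting the trace and cluster plot, then resequencing with different primers if needed. The plan can go ahead as written.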